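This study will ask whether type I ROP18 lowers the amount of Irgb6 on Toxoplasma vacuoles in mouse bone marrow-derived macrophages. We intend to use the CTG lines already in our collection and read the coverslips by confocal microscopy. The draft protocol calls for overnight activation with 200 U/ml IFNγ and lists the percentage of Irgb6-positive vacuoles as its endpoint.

**Rationale.** A negative result from the draft protocol would be hard to interpret. In mouse embryonic fibroblasts, 200 U/ml conceals the loss of Irga6 from CTG vacuoles caused by type I ROP18. That loss is seen only under about 3 U/ml and is strongest at 0.3 U/ml. Whether macrophages or Irgb6 share this behavior remains open, so we will take the low dose as our starting point and verify that it gives measurable loading.

**Procedure.**

1. Macrophages from each preparation will receive 0.3, 1, 3 or 200 U/ml IFNγ. The principal analysis will use 0.3 U/ml.
2. Every dose will be tested with CTG expressing active ROP18, catalytically inactive ROP18-D394A or vector alone. Sharing one background keeps strain differences out of the comparison.
3. We will examine the controls first. If their Irgb6 coats are too weak to quantify, the principal analysis will move to the lowest dose at which they can be quantified. No other reason will justify moving it.
4. An observer unaware of the parasite line will select about 40 vacuoles per condition using the parasite channel. Acquisition settings will match across lines at each dose.
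5. The main endpoint will be background-subtracted Irgb6 intensity per vacuole, because a substantial loss can leave a vacuole visibly positive. The percentage positive will be tabulated with it.
6. Active ROP18 will be contrasted with both controls at each dose, with independent macrophage preparations serving as replicates.

**Interpretation.** Lower intensity than in both controls will support a kinase-dependent reduction. We will attribute a negative at 200 U/ml to strong activation only if our own weaker activations reveal a reduction. If the lines match across the series, we will report that ROP18 delivered by CTG had no detectable effect on Irgb6 loading in these macrophages.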